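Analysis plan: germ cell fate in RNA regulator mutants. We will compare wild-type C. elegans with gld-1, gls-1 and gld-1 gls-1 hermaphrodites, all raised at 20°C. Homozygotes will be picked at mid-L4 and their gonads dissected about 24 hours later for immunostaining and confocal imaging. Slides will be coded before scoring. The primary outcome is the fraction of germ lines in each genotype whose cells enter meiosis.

Entry is conventionally scored as loss of nucleoplasmic REC-8 with gain of HIM-3. However, gld-1 gls-1 germ cells enter meiosis without detectable HIM-3, so that rule could report a complete block where essentially every gonad has entered.

We will therefore stain for phosphorylated SUN-1 (pSUN-1), REC-8 and DNA. The antibody must be phospho-specific, since premeiotic cells also contain SUN-1.

Reading from the distal tip, we will call a gonad positive if nucleoplasmic REC-8 falls strongly, crescent-shaped nuclei appear, and nuclei past that boundary carry envelope pSUN-1. Chromosomal REC-8 may remain, and pachytene is not required. Isolated pSUN-1 nuclei will not count, because they may be dividing. A negative call requires nucleoplasmic REC-8 throughout, with neither meiotic morphology nor meiotic staining. Discordant gonads will prompt testing with an independent marker.

Wild type will verify the antibodies, GLH-2 will verify penetration, and gld-3 nos-3 will be the negative control. None of these proves that a mutant expresses a marker, so agreement among readouts will decide. We will report positive fractions and markers by genotype, claiming entry only.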